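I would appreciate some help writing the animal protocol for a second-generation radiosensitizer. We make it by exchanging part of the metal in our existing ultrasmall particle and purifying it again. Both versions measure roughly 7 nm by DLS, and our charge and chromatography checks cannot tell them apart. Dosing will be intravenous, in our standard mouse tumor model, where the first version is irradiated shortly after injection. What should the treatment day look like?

Plan a pharmacokinetic pilot before committing to a same-day treatment. Your particles sit where renal clearance is very sensitive to size, and those checks could pass a batch that circulates much longer. Evidence for this is sparse, which is why your own pilot should decide.

First, obtain Taylor dispersion traces of both versions with ICP-MS detection, resolving particles from fragments by a multi-Gaussian fit. Compute D = r²t/(24σ²) from the capillary radius, mean elution time and temporal variance, respectively. Convert to diameter with kT/(3πηD), using thermal energy kT and viscosity η.

Then, even with equal diameters, give both at treatment dose. Allow three or more tumor-bearing mice per version at your current interval, 1, 4 and 24 hours, and day 7. Determine each metal in blood, tumor, kidney, liver, spleen and normal tissue within the field.

Above all, schedule irradiation for when circulating and neighboring levels have subsided and tumor retention is still strong. Going earlier risks enhancing damage outside the tumor. Should the versions need different waits, also compare their efficacy at a shared one.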